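A mouse geneticist will usually assume that one good copy of a gene is enough. But remove one copy of Ift88 from muscle stem cells, and cilia and muscle repair can already suffer. Count those animals as controls, and losing both copies looks less damaging than it is.

Psychologists make a similar bet when they compare a procedure for inducing detachment with a nature video. Watched alone in a dim room, the video makes people feel detached as well, and the contrast narrows. In both fields, the yardstick has moved in the treatment's direction.

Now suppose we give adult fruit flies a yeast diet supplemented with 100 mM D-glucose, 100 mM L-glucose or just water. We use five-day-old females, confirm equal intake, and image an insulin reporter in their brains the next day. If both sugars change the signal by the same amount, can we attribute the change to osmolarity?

You'd be trusting a near twin of the treatment to be inactive, and discounting whatever the twins share. L-glucose may be our single-copy mouse, our video. If so, we'd miss a real action of glucose. In flies that's only a suspicion, but in C. elegans both forms lower a neuronal insulin reporter while sorbitol doesn't.

So use L-glucose to ask about metabolism, and never as your only osmotic control. Run 100 mM sorbitol alongside, check its intake too, and compare each glucose directly with it. Three matching responses would suggest osmolarity, while responses to the glucoses alone would point to glucose itself. Since flies can use sorbitol as food, resolve any ambiguity with a chemically unrelated osmolyte.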